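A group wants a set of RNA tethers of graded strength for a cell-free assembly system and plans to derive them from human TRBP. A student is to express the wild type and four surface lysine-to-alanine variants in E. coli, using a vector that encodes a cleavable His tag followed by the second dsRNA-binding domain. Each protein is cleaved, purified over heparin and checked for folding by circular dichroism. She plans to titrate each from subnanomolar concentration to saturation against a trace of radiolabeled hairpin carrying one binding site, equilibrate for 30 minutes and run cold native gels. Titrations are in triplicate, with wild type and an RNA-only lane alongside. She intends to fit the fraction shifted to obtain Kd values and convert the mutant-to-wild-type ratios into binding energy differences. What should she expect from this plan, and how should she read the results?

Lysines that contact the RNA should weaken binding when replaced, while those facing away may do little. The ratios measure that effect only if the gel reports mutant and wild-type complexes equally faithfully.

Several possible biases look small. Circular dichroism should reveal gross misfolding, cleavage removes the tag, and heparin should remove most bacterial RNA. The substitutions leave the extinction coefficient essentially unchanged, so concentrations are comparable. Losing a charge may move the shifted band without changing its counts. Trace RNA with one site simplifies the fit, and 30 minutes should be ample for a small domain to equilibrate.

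Cold gels help preserve complexes during the run, although she should still inspect the weakest variants for smearing or failure to saturate and avoid quoting exact values for such curves.

Could a substitution change what the shifted band contains, as well as how readily it forms? That would spoil the comparison, but the construct leaves little room for it. She is expressing one isolated domain, so there are no neighboring domains to bind in its place or recruit further copies, and the RNA accommodates a single protein. Wild type and variants should form equivalent complexes, even if the lost charge moves a band slightly.

She should therefore run the triplicate titrations as designed and expect affinities ranging from about wild type to considerably weaker. For each well-fitted curve, RT ln(Kd mutant/Kd wild type) estimates the binding energy lost through that substitution under her conditions. Variants separated by more than the replicate scatter can serve as the steps of the tether series.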